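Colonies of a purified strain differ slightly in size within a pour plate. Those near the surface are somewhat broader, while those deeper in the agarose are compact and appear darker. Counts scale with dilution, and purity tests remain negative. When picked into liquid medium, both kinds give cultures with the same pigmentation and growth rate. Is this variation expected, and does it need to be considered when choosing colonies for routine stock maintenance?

Yes, this is expected in pour plates, and it needn't affect which colonies you choose. Colonies near the surface meet less resistance and can spread sideways, while deeper ones are confined by the gel. Packing the same pigmented cells into a tighter space makes them look darker, and small differences in light and gas exchange can add to the effect. Since both kinds give the same pigmentation and growth rate in liquid, position is a sufficient explanation, and your counts and purity tests give no reason for concern.

For routine maintenance, choose well-isolated, normally pigmented colonies from a plate that is still actively growing. Those near the surface are often easiest to lift with little agarose, but deep ones are equally good. Draw up a small plug with a sterile pipette tip and break it up in 1 to 2 mL of medium so the cells can escape the gel. Keep the tube in modest light for the first few days, and scale up once it has visible colour.

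Take three to five colonies into separate tubes in case one fails, and keep the previous stock until the replacement has grown and passed your usual purity test. Each single-colony passage can fix a chance mutation, so it is best to keep an early frozen stock and return to it periodically, rather than recloning at every transfer.

The variation would only deserve another look if clearly different colonies appeared side by side at the same depth and kept that difference when replated.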